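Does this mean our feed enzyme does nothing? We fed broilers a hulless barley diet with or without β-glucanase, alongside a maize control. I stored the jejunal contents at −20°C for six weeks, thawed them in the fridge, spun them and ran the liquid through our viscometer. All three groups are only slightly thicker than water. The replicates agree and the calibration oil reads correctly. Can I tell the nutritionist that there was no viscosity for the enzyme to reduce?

That report could dismiss a working enzyme because of how the samples were stored. A freeze and thaw can conceal practically all the thickening from barley β-glucan, leaving birds with and without enzyme looking alike. The likely cause is clumped polymer that stays undissolved in the cold, which neither replicates nor calibration oil would reveal.

Rerun the samples with and without heating. Mix each thawed sample, save some whole, and centrifuge the remainder for 10 minutes at 12,000 × g. Halve the supernatant. **Give one half 10 minutes at 80°C in a sealed tube**, then mix and cool it, leaving the other half unheated. Read both under identical conditions, such as 20°C and 129 s⁻¹, on a cone with room for readings over a hundred times higher.

**Heat all three groups, including the maize controls.** Even control digesta can become about twice as viscous, so a rise within one sample proves little. Your enzyme effect is heated barley with enzyme minus heated barley without it. Present the unheated values alongside, and use a gamma model with a log link to handle the spread.

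Support for this approach is thin and comes from pigs, so check it in your birds:

- Try heating a few samples whole before spinning, in case the pellet carries off the clumps, and then use one order for everything. Heating whole material can also release β-glucan that was undissolved in the gut.
- Digest a heated, cooled barley aliquot with lichenase. Thinning toward the maize value implicates β-glucan.
- Measure some new samples fresh and again after freezing, with and without heat. Stored divided by fresh gives recovery. Include the enzyme group, since residual enzyme may keep working during handling.

Heated values tell you what thickening can be recovered from the liquid, excluding any from particles. To learn the viscosity in the bird, use fresh, unheated contents.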